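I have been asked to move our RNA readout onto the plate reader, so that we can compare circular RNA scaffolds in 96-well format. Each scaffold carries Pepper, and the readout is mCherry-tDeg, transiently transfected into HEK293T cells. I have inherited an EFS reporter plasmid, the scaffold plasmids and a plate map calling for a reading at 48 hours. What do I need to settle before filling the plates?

My assay depends on cells destroying unbound reporter about as fast as they make it. EFS sounds moderate, but it can apparently outrun that disposal, leaving bright controls and only about twofold activation. Raising the gain would amplify both readings, and subtracting the control would not remove its noise.

So I will settle the promoter first. I will build UbC and miniCMV versions and plate all three constructs with and without one reference Pepper scaffold, keeping its expression comparable. Mock-transfected wells will show me what dark looks like. For each promoter I will divide mean fluorescence with Pepper by mean fluorescence without it, recording whether I subtracted the blank, since that raises the ratio.

I want the highest ratio that leaves the control near mock and the signal comfortably readable. UbC is my first bet, because miniCMV may be too faint. That preference rests on thin evidence from a tandem green reporter at one day. Mine is a single red protein at two days, so I will run the comparison at 48 hours.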